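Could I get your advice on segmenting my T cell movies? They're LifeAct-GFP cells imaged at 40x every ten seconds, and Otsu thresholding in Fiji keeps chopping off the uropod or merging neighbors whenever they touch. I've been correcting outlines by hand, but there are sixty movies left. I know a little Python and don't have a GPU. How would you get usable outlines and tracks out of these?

I'd use Cellpose for outlines and TrackMate in Fiji for tracks. Otsu struggles because LifeAct is bright at the front and dim in the uropod, whereas Cellpose learns whole cell shapes and can separate touching neighbors.

Install Cellpose 3 (pip install "cellpose[gui]<4") and use cyto3, since version 4 is very slow without a GPU. Set the diameter to your cells' width in pixels, usually equivalent to 10 to 12 µm. If uropods still go missing, correct 10 to 20 varied frames and fine-tune the model. Your existing outlines, converted to label images, are ready-made training data, but hold one movie back for testing.

Time one movie, then batch the rest overnight in Python, downsampling twofold if needed. Load the masks with TrackMate's label image detector and use the LAP tracker, starting with an 8 µm linking distance, two-frame gap closing, and splitting and merging off. Sudden jumps in area will flag most remaining errors, so you only need to inspect those frames.

If Cellpose is too slow, train ilastik on cell, background and boundary pixels, then apply a seeded watershed. For sparse fields, a one-pixel Gaussian blur and Li or Triangle thresholding may suffice if you exclude collisions. Avoid Fiji's ordinary binary watershed, which tends to cut polarized cells at the uropod neck.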